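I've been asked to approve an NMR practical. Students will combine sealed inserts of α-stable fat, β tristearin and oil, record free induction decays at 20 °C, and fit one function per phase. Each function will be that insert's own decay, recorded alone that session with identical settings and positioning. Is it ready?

One fixed shape per phase makes me pause, since a wrong assumption bends whatever is estimated alongside it. Dividing a rat's wait by its meal size, for instance, assumes an empty gut and overstates satiety after small meals. In cocoa butter, a Gaussian-plus-sinc fit can invent substantial α, probably from β/β′ signal that the sinc misses.

But that requires a mismatch between the assumed shape and the real one. Our shapes are measured on the very material being fitted. Sealed inserts can't dissolve or seed one another, and their signals simply add, so there is no systematic remainder to misassign.

I'll approve it: with each reference decay scaled to unit initial intensity, fit the three amplitudes and divide each by their sum.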